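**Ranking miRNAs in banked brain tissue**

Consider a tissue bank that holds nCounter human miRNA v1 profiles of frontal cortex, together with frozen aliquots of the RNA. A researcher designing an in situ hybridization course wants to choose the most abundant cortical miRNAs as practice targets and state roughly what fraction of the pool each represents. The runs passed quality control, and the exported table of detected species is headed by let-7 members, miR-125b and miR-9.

The usual approach is to divide each count by the total and confirm the leaders by qPCR, but this cannot expose an abundant miRNA that the panel missed. Cortex should be rich in miR-124, which the v1 kit can fail to detect. The evidence is limited and comes from induced neurons, so check it in this tissue.

List the miRNAs expected in cortex and find them in the probe list and unfiltered counts. Assay any that are absent or near background by qPCR on the banked RNA, including miR-124. Add at least two anchors, which are miRNAs measured well on both platforms. If a missed target is abundant, calculate for each sample and anchor, using counts normalized to the positive controls:

Target counts = anchor counts × 2^(anchor Cq − target Cq).

Insert the average, label it as qPCR-derived, and recompute every total, share and rank. Restoring a species that makes up a third of the pool lowers all other shares by a third. Check the ranking with each anchor alone, and treat percentages as approximate unless calibrated with synthetic standards.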